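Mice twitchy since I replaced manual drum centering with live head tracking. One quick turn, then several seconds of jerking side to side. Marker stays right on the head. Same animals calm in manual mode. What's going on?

My best bet is a feedback oscillation from recentering too quickly. Shifting the drum expands the stripes on one side, which can startle the mouse like a looming object. It jerks, the drum follows, and it reacts again. A quick turn sets it off even with a perfect marker, whereas a human operator smooths it out.

To check, freeze the drum center during a bout, leaving tracking running. If the jerking stops promptly, the loop is responsible. Then deliberately slow the recentering by averaging head position over about 0.7 seconds (20 frames at 30 fps). That's only a starting value, so lengthen it gradually until the bouts disappear in live mice, then keep it fixed across groups. Leave grating rotation and the head angles you score out of this filter. The lag typically costs a few percent error in spatial frequency until the mouse settles.

Also check that the drum isn't moving too far. Center it between the ears, since the nose swings widely with each turn, and make sure head angle isn't changing grating phase. Next, move a dummy head a known distance and check that the center moves equally far in the same direction, which catches scale errors and flipped axes.

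A dead zone of a few millimeters helps with any remaining jitter, but lets sudden jumps through, as do speed-adaptive filters such as One Euro. If bouts persist, recenter automatically between presentations and hold the center fixed during each. Retest any animals scored since the switch, because the jerks may have disrupted tracking or been counted as responses.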